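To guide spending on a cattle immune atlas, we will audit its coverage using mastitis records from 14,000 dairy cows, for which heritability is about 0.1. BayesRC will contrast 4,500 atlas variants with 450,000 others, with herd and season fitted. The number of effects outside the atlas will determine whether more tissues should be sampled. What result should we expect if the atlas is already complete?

Review: The audit scores a small set by how much signal lands among its far more numerous, correlated neighbours. Yet data seldom identify the exact source of a weak effect. Many neighbours fit nearly as well, and together they may be selected more often than the source itself.

Long-range linkage disequilibrium supplies such neighbours for your atlas variants, and a heritability of 0.1 leaves little information for distinguishing them. A complete atlas could appear full of gaps, prompting you to pay for tissues that add nothing.

You should therefore not expect an empty remainder. For a trait with some 4,000 causal variants, all in the annotation, the outside count can be as low as roughly 200 or as high as 3,000, mostly in the smallest component. That range comes only from simulated cattle traits and cannot tell you where you will fall. Nor would it justify dismissing a high count, which might include real omissions.

Build the expectation from your own material. Generate phenotypes for these 14,000 genotypes at heritability 0.1, drawing causes solely from the atlas, and fit replicates with the proposed classes. Repeat with, say, a quarter, half and three quarters of the causes elsewhere. List all scenarios compatible with the real counts by class and component, and cite those counts in support of more tissues only if the complete-atlas scenario fails to reproduce them.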